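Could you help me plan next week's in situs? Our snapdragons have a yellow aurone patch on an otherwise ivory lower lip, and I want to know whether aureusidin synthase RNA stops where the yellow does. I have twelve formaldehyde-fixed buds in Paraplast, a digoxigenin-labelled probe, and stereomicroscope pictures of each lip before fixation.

Book a brightfield session before any slide is dewaxed. Aurone colour can survive embedding and then disappear during dewaxing and hybridization. The evidence is qualitative, so inspect one unstained section first.

If yellow is distinct, photograph every mounted section in its wax, using fixed exposure and white balance, and check the pictures. Then hybridize, revisit those fields, align by veins and cell shapes, and count the cells between the two edges.

Keep your stereomicroscope pictures as a fallback, since a curved lip maps poorly onto a shrunken slice.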